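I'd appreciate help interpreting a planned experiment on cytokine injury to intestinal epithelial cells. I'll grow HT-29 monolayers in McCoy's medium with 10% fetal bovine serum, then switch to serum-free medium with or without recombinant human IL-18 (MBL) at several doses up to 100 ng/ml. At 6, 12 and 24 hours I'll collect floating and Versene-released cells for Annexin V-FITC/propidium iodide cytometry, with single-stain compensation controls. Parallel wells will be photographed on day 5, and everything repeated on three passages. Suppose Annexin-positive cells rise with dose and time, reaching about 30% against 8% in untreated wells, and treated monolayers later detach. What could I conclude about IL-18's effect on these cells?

Your final percentage depends on what enters the well and which cells reach the cytometer, so I'd trace both. The vial supplies IL-18 plus traces from its manufacture, most plausibly bacterial endotoxin, and any contaminant would rise with dose just as the cytokine does. At a typical specification of under 1 EU per microgram, though, your top dose would carry under 0.1 EU/ml, roughly 10 pg/ml. HT-29 cells respond weakly even to far higher amounts, usually by secreting chemokines, and serum-free medium lacks the serum proteins that help present endotoxin. Contamination would have to be orders of magnitude worse to be a credible killer. Some IL-18 may stick to plastic without serum, but that would understate its potency.

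Next, a dying cell can stay attached, float or fragment. You collect the first two groups, while fragments lost in spins or gating would make you underestimate death. Healthy cells left behind by Versene could inflate the percentage, but turning 8% into 30% would require losing about four-fifths of the healthy cells selectively in treated wells, which a glance at the plate would reveal. Harvest damage and serum withdrawal are shared with your controls, and the later detachment occurs in wells that never met Versene.

At staining, carried-over EDTA could chelate the calcium that Annexin needs. An ordinary wash and resuspension in binding buffer removes that problem, and it would suppress staining in both groups rather than create a dose response.

You could reasonably conclude that IL-18 causes dose- and time-dependent death of HT-29 cells in serum-free conditions, about 22 percentage points above background, followed by monolayer loss. Annexin-positive, propidium-negative cells appearing first would favour apoptosis, although naming the pathway needs caspase evidence. Blocking with IL-18 binding protein would formally confirm specificity, and extending the finding to normal intestinal epithelium would need another model.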